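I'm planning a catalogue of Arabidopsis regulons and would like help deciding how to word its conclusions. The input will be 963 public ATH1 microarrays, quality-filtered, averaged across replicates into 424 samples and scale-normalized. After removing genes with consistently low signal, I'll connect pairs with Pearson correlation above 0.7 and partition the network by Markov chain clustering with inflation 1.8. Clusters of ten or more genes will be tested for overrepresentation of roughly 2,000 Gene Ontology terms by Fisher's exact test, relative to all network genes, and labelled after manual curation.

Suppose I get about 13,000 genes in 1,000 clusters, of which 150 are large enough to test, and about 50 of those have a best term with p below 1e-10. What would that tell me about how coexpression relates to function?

The first thing to settle is whether searching so many terms could give arbitrary gene groups equally impressive labels. Testing 150 clusters against roughly 2,000 terms makes about 300,000 tests. At a threshold of 1e-10, the expected number of chance hits across the whole catalogue is at most about 0.00003. Random groups of the same sizes would typically have best p-values around 1e-2 to 1e-4, and the luckiest in the catalogue might reach roughly 1e-6. Overlap among Gene Ontology terms makes the tests dependent, but it does not raise that expected count. With 50 clusters beyond 1e-10, the size of the search cannot explain your result.

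The clusters are also built from expression alone, before any annotation is consulted. Using network genes as the background means that a cluster gets no credit merely for containing the kinds of genes that pass your signal and correlation filters.

For the wording, 50 of 150 is a third of the testable clusters. The remaining hundred may include real functional groups that are too small or too poorly annotated to reach such a strict threshold, and the other 850 were not tested. Each label describes a function that is overrepresented in its cluster, so it makes a useful prediction for uncharacterized members. Define a regulon as a coexpressed group, and report the best term, its p-value and the fraction of members carrying it.

The result would tell you that coexpression is strongly associated with shared function in a substantial part of the network. You could write: "Clustering by expression alone recovered functionally coherent gene groups, with about one third of the 150 clusters of ten or more genes strongly enriched for at least one Gene Ontology term (p < 1e-10)."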